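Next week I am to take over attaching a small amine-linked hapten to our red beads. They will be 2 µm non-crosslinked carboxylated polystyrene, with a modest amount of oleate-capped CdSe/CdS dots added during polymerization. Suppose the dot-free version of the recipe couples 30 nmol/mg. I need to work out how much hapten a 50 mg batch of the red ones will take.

It is tempting to write down 1.5 µmol, picturing the dots safely inside. In this formulation, though, they lie on or barely under the surface, and about a third of small-amine coupling is lost. I should expect nearer 1 µmol. Perhaps the dots cover carboxyls, but that is only a hypothesis. Titrating would mislead me further, because loading pushes that count up.

So I need a number from the red beads themselves. I'll give 5 mg an hour in pH 5 MES with excess EDC/sulfo-NHS, then leave them overnight in pH 8 phosphate with 0.2 µmol of the disulfide reporter N-APPA. A parallel tube gets 0.4 µmol to test saturation, as the first can't show more than 40 nmol/mg. Next morning I'll wash, add 1 mL of 4 mM TCEP, wait 45 minutes and spin. At 343 nm over 1 cm, each absorbance unit in the supernatant means 125 nmol of released 2-thiopyridone.

Once raising the dose makes no difference, I'll multiply the released amount by ten and plan the 50 mg batch around it.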